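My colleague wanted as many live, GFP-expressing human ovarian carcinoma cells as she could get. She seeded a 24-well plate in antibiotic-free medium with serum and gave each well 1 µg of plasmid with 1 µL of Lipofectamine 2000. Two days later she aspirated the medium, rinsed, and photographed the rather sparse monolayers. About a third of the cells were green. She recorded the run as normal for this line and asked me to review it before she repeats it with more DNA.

Repeat the transfection with the pan-caspase inhibitor Q-VD-OPh, added shortly before the complexes and left in. Sparse monolayers suggest that lipofection is triggering apoptosis, which can kill half or more of a sensitive culture despite serum and the absence of antibiotics. Her rinse would have removed the evidence, and extra DNA could worsen the loss. Blocking caspases can substantially increase both the number of survivors and the share that express GFP.

1. Prepare a 50 mM stock in DMSO. Z-VAD-FMK is an alternative inhibitor.
2. Calculate stock volume as final concentration × well volume ÷ stock concentration. For 100 µM in 500 µL of complete medium, this is 1 µL, giving 0.2% DMSO.
3. Add it, wait 20 minutes, and pipette the usual complexes into that same medium.
4. Maintain the inhibitor until readout or 48 hours, whichever is sooner, including during medium changes. For a longer run, she can then wash twice and return to ordinary medium.
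5. Set up triplicates alongside transfections with matched DMSO and untransfected wells. Include 10 and 30 µM, since 100 µM is not a known optimum.
6. At harvest, combine the floating cells with the attached ones. Count them and measure dye exclusion and fluorescence.
7. Multiply total cells by the viable fraction and by the GFP-positive fraction among viable cells. Adopt the lowest dose that gives the full gain in this yield.
8. Confirm that apoptosis fell by looking for less cleaved PARP or fewer cells with sub-G1 DNA content.

Support for this approach is limited to very few human cancer lines, and the reason expression improves is unsettled, so her own controls should decide. She should expect little gain if the cells die independently of caspases. She should not use it to study apoptosis or other caspase-dependent processes, and should treat signaling results cautiously because the rescued cells may still be stressed.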